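A brain imager would naturally assume that scaling every scan to one template removes head size. Yet the striatum grows less than proportionally with the head, so small heads emerge with oversized striata. A fixed quota of brightest voxels then captures only the core, exaggerating dopamine transporter binding.

A geneticist might equally trust a map of Neanderthal ancestry averaged over many people. But inherited stretches are longer where recombination is rare, and probably easier to find, which can imitate selection in their favour. Both measurements carry a contribution unrelated to the claim made from them.

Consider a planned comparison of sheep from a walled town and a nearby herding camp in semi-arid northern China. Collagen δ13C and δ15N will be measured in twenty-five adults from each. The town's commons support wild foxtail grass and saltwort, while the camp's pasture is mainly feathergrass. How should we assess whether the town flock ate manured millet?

One group is again richer in something that can add to the measurement. Access to wild C4 plants acts as small heads or long stretches do, pushing the town flock's δ15N upward and inviting a false claim of intensive farming.

The size cannot be reasoned out. Wild C4 herbs in this region can average about 2.3‰ above coexisting C3 herbs, ranging over roughly 1–5‰ by species. Because laboratories' findings conflict, check it using plants from shared unmanured sites.

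To work the case, suppose δ13C implies C4 fractions of 0.6 and 0.1, with equally nitrogen-rich forages. Wild grazing predicts a gap of 2.3 × 0.5, or about 1.2‰. An observed gap of 1.4‰ would leave only 0.2‰. Repeat the subtraction with offsets of 1–5‰, zero and a negative value, including uncertainty in diets and means. Put manuring forward only if the residual is clearly positive across the offsets your local plants support.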